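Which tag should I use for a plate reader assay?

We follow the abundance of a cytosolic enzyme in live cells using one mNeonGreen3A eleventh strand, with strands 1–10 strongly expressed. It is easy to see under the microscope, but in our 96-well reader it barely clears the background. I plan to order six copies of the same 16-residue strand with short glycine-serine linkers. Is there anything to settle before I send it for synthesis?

Best answer: Yes, change the unit you are repeating. That strand is excellent alone, but quadrupling it buys only around 30 percent more light, so six copies will probably disappoint on any detector. The suspected reason, based on modeling, is that hydrophobic parts of the copies gather together and become unavailable to the large fragment. Linkers and extra partner do not cure it.

Keep only the first 13 residues of each copy. This drops an aspartate and two sticky methionines that matter little for folding. Now design four candidates: one or two aspartates added to each copy's end, combined with either the original phenylalanine or tyrosine at position 12. Keep five-residue linkers.

Not every edit will necessarily help, so test all four as six-copy enzyme fusions next to the unedited six-copy version. Screening single tags could miss the very fault you are fixing.

Normalize to a reference fluorophore from the same transcript, subtracting background in both channels. Include one-copy and intact-protein controls, because a weakened single tag makes fold gain look deceptively good. Finally, check the winner's spectrum and look at it under the microscope, since your reader cannot show aggregates.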